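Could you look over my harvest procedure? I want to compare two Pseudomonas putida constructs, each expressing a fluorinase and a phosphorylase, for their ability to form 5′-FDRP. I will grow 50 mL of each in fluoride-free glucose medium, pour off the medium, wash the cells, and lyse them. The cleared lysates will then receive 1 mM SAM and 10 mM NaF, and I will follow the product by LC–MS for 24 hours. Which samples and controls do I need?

Your samples are aliquots of the lysate reactions. Spent medium matters when living P. putida producers are fed fluoride for a day or two, since their 5′-FDRP turns up mainly in the supernatant. Your cultures grow without fluoride, and the enzymes first meet it after lysis. There is therefore no fluorinated product to lose when you decant.

1. Harvest both constructs at a similar density, wash them, and lyse them in the same way, keeping everything cold.
2. Adjust the cleared lysates to equal total protein, using independent cultures as replicates.
3. Start the reactions with SAM and NaF. Alongside them, run a reaction without NaF and another with heat-inactivated lysate.
4. Remove aliquots immediately and at several times up to 24 hours, including some early ones. Quench them identically and spin out the precipitated protein.
5. Quantify 5′-FDRP against standards prepared in quenched control lysate.

Compare the constructs by product formed per minute per mg of protein over the linear part of each curve. Go ahead and discard the growth medium as planned.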